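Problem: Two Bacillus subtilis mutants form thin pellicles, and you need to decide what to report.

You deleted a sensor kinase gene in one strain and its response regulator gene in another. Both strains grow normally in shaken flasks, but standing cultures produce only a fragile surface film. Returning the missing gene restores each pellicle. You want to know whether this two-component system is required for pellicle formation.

Each single mutant still contains half of the system, and that half may cause the defect. A lone kinase may phosphorylate other regulators, while a lone regulator may pick up phosphate elsewhere with no kinase to switch it off. Complementation restores function and partnership together, so rescue fits either explanation.

Remedy: Build an unmarked, in-frame deletion of both genes, leaving no functional domains. Measure pellicle mass together in the wild type, all three mutants and their complemented versions. Keep expression near native levels, and give uncomplemented strains the empty vector.

Judge the requirement from the double mutant. If its pellicle is thin and restoring both genes rescues it, normal pellicle formation needs the system. If the confidence interval for its difference from wild type excludes a meaningful defect, the system is dispensable under these conditions. In that case, return each gene alone to the double and see whether the defect reappears.

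How often single mutants mislead is unknown. Until you have checked, report only that losing either gene impairs pellicle formation.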